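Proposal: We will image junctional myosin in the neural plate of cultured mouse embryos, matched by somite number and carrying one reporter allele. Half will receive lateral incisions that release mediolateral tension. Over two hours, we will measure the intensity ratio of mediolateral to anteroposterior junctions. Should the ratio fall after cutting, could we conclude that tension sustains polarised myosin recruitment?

Review: That would not follow yet, because the intervention can change which objects fall into each scoring class. Whenever a score can be earned in two ways, a group difference may come from either. Picture memory tests have this weakness: calling a lookalike image "new" counts as detecting a change, even when the viewer simply failed to recall the original.

Your intact embryos may similarly earn their ratio through alignment. After cutting, bright junctions could relax out of the mediolateral class while keeping all their myosin, and you would report a loss that never occurred.

In Drosophila, a pull can raise axis-based polarity simply by reorienting myosin-rich junctions. The literature is divided, and I only suspect it in mouse, so please plot junction angles before and after cutting. Replace the ratio with each cell's unprojected amplitude, √(a² + b²), from fitting m + a·cos2θ + b·sin2θ to intensity against angle. Compare this amplitude and its rate of change between cut and intact embryos, and present alignment separately. Your conclusion needs a deficit in amplitude, supported by the junctional density measurements that the same images can supply.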